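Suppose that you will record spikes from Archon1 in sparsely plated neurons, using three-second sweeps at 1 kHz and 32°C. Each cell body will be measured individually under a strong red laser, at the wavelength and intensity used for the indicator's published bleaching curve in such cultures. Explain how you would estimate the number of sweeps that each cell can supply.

Model answer: Borrowing a stability figure is risky when the new measurement collects light from other materials, whose brightness may change independently. In silk and tissue-matrix gels, for example, the matrix dims once crosslinking reagents are added, possibly by oxidation, making crosslinking read low.

That requires a substantial background contribution. It probably explains why Archon1 recordings lose several percent within seconds when a lamp weakly excites a whole patch of brain slice. Here, however, single cells receive strong laser light, the very conditions in which Archon1 earned its reputation.

The published photostability is therefore the appropriate guide. Decide how much brightness you can lose while still detecting spikes, read the corresponding exposure time from the curve, and divide by three seconds. Record as usual, normalising each sweep to its resting fluorescence.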